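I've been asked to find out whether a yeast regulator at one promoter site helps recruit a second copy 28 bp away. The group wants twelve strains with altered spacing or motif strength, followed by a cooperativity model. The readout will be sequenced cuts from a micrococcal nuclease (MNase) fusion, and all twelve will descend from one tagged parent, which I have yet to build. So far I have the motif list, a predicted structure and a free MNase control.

My model needs cuts assigned to each site, and every strain inherits whatever is wrong with the parent. I'm tempted by a minimal linker, but the tether begins at the terminus. With a floppy tail I'd gain almost nothing, and with a domain holding the end away from DNA I might build twelve strains that never cut.

So I'll use the established 33-residue linker, keeping triple FLAG and the cloning residues, with MNase 83–231. I'll inspect both termini and try the other end if the patterns overlap badly. Linker evidence is thin, so any short variant gets compared directly with the long one.

I won't derive anything until I see calcium-dependent cutting. For an abundant factor, that means a smear by about 2.5 minutes while free MNase barely cuts.

Then I'll choose the cleanest time within 10–60 seconds, scale end counts by genome size over mapped fragments, and subtract the equally scaled control. I also need the average profile of isolated, oriented motifs, plus single-motif mutants. Otherwise, two peaks from one protein vanishing together could pass for cooperativity.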